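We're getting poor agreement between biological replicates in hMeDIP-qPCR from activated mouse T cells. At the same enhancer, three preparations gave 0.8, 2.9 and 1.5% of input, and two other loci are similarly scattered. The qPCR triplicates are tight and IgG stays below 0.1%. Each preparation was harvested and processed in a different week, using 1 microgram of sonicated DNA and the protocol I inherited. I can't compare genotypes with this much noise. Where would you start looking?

I'd start with week-to-week IP efficiency, especially if all three loci rise and fall together. Run leftover DNA from all three preparations side by side in duplicate IPs, with a 5hmC spike-in, and check fragment sizes.

- If the values converge, it's IP handling. Standardize the antibody lot, bead resuspension, denaturation and washes.
- If the scatter tracks fragment size, shear everything to about 200 to 500 bp. Treat with RNase and quantify by fluorometry to equalize input.
- If it persists with matching sizes and spike recovery, suspect the cultures, since 5hmC falls with activation and division. Match harvest time, stimulation and medium, particularly vitamin C. Also confirm that your protocol fully denatures the DNA. Replication leaves 5hmC opposite unmodified C, which some antibodies may miss in a duplex, exaggerating differences in division.

Process both genotypes together in every batch. If the IP stays noisy, switch to glucosylation and MspI qPCR, provided your loci contain suitable sites.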